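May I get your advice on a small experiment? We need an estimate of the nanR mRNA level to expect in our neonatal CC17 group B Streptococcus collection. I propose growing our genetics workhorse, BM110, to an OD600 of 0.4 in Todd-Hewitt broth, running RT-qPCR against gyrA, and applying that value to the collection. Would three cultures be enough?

No number of BM110 cultures will give you that estimate, because most CC17 isolates make more nanR mRNA than it does. About 90% carry SagCOH1II, a restriction-modification system that both hinders transformation and increases nanR expression by methylating upstream DNA. Your workhorse lacks it.

Run a PCR for the system across the collection, with COH1 as your positive control. Keep your harvest density and gyrA normalization, and measure any noncarriers separately. For the main estimate, grow triplicate cultures of COH1 alongside a few of your own carriers.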